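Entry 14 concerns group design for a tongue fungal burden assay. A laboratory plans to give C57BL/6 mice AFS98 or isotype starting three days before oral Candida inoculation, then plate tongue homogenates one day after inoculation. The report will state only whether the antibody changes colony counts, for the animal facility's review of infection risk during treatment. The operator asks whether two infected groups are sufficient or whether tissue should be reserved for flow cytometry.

The report makes a claim about the antibody and none about a cell type. Two infected groups are therefore sufficient.

Extra work becomes necessary when this experiment is used to say what macrophages do. In these tongues, four days of CSF1R blockade depletes Langerin⁺ dendritic cells without clearly reducing total Langerin⁻ macrophage-like cells. Anyone naming the cell behind a change would need separate counts of Langerin⁺ cells, residents and recruits. The facility's question has the same answer whichever cells are responsible, and reserving tissue would only take material away from the measurement it needs.

Randomize mice to antibody or isotype, spread both treatments across cages, and inoculate them from the same preparation. Weigh and homogenize each whole tongue, plate serial dilutions, and count colonies blind to treatment. Calculate colony-forming units per gram and compare the groups on a log scale, with the mouse as the unit of analysis.

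Proceed without flow cytometry, and report the difference and its confidence interval as the effect of AFS98 on day 1 fungal burden.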